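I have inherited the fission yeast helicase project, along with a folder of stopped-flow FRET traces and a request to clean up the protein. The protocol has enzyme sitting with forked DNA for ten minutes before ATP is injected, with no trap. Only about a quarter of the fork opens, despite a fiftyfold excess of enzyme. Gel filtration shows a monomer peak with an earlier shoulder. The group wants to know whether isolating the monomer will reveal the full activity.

Oligomers might be less active, but every trace here began with enzyme on DNA. That order can cost about half the amplitude, even with pure monomer. If I only repurify, I could get another low plateau and mistake it for the enzyme's limit.

So I will assay the peak and shoulder separately, each in two ways. One portion waits with fork and receives ATP. The other waits with ATP and magnesium and receives fork. Both get ten minutes at the same temperature and finish at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. I should estimate the ATP burned beforehand as basal kcat × syringe enzyme concentration × time.

Then I will fit one or two exponentials and compare summed amplitudes and rates, with an ATPase-dead mutant as my negative control. A gain in the monomer fraction would suggest that ATP does more than break up oligomers, though it would not establish a mechanism.

The precedent is a single helicase. If order makes no difference here, I will check reannealing, dead protein and ATP supply.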